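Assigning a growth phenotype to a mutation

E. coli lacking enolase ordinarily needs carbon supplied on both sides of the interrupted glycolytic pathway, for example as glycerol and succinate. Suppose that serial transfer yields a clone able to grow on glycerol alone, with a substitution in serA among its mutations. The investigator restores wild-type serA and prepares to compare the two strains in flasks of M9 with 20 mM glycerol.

Preculture both strains on xylose plus succinate, withholding glycerol until the assay. Glycerol plus succinate permits growth but also favors new feedback-resistant serA mutants, which persist through washing and make the original allele appear unnecessary.

Use M9 with 40 mM succinate and, as a starting guess, 5 to 10 mm xylose (millimolar). Wash about eight independent cultures and follow each on glycerol for at least five days, sequencing all of serA wherever revertants grow. This advice rests on one genetic background, and why xylose helps is unsettled, so compare preculture media in your own strain.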